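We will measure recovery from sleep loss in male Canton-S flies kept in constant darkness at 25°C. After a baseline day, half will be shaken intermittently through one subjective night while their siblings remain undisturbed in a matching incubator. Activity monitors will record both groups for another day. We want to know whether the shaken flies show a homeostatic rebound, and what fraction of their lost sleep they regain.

A hasty report can mistake a change after Gal4-driven activation for homeostasis. With at least one brain-and-cord driver, dark-housed males lose their post-activation sleep drop, but still gain sleep, when tsh-Gal80 suppresses cord expression.

Our flies are wild type and are kept awake mechanically. There are no driver-labelled cells, so Gal80 would have nothing to repress.

We will therefore calculate sleep lost and regained against matching baseline hours, subtract the undisturbed group's changes, and divide gain by loss. Extra recovery sleep will be reported as rebound in the standard way.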